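Anyone trained in brain spectroscopy would assume that a peak at 3.56 ppm represents myo-inositol. In mouse lumbar spinal cord, it is probably mostly glycine, an abundant neighbour in the spectrum. Crediting the whole peak to myo-inositol overstates that metabolite and can suggest a glial reaction without demonstrating one.

Protein chemists make a comparable assumption when a sample leaves a sizing column at the volume expected for four subunits. A compact or dissociating assembly of six can emerge there too, apparently confirming the wrong structure. Whenever two candidates give nearly the same reading, the familiar one tends to get the credit.

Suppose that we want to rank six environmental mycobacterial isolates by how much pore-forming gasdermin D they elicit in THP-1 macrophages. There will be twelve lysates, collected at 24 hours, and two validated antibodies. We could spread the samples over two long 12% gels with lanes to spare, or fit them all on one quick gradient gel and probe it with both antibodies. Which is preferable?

The 30 kDa region is our crowded peak, and the pore-forming fragment is the familiar candidate. A quick run could merge it with a neighbour, raising an isolate's score and possibly changing the ranking.

Mycobacteria-infected THP-1 cells can contain two such bands, with only the upper matching the pore-forming fragment. Both are recognised by two different antibodies, so double probing cannot decide between them. Unlike the overlapping resonances, however, these signals can be physically separated. Choose the long gels.

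1. Treat differentiated THP-1 cells with 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes.
2. Load this reference on each 12% Bis-Tris gel beside the samples, at 20 µg per lane.
3. Run far enough, and expose briefly enough, to distinguish bands 1–2 kDa apart.
4. Record any other band as unassigned, and rank isolates using only the band aligned with the reference, normalised to actin.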